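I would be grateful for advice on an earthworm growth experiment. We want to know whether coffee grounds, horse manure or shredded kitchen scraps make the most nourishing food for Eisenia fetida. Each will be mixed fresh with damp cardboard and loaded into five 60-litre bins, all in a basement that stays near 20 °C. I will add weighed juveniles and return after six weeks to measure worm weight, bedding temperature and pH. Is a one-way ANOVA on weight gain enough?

An ANOVA can show that the bins differ, but it cannot tell you that nourishment was the reason. Fresh organic matter in that volume may start composting, with each mixture warming and cooling at its own pace. By week six, a bin that became dangerously hot can read the same as one that stayed mild. Gentle warmth may also make an ordinary food look excellent.

1. Record the temperature at the centre of every bin at least once a day from loading. This matters more than anything else here, so use loggers if you cannot attend.

2. Check pH and edge temperature daily, and note where the worms are. Worms crowded along the walls may be escaping the centre.

3. Weigh a sample daily, handling all bins alike. Express growth in percent per day as 100 × ln(later weight / earlier weight) / days elapsed.

4. Graph temperature, pH and growth on one time axis. Compare the size, date and duration of the peaks, and test the food-by-time interaction with repeated measures on bins.

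5. Look for stalled growth during or after warm periods, and count the surviving worms. Total the time above several thresholds, such as 25, 30 and 35 °C, since a core reading alone does not show what the worms endured.

6. If the curves remain similar, go ahead with your comparison. If they diverge, describe the outcome as the effect of each food plus the bin conditions it caused. Adjusting for temperature is unreliable when just one food heats.

7. To test heat itself, run each food with and without cooling, keeping ration, moisture and stocking density equal. Make sure the cooled curves coincide, then see whether the weight differences narrow.

I cannot predict how hot your bins will get, because that depends on volume, depth and aeration. Your own records will settle it.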